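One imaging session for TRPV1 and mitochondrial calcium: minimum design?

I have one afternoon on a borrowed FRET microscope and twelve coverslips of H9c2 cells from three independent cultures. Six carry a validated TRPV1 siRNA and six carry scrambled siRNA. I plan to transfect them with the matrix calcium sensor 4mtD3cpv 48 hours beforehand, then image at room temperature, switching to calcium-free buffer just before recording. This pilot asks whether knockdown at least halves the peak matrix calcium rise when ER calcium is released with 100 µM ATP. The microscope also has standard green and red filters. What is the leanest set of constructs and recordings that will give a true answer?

Suppose we see a smaller peak after knockdown. It could reflect less ER release or weaker mitochondrial uptake, and a red cytosolic sensor would help separate those. But we are asking only whether the matrix rise halves, which would be true either way, so that construct can wait. Calcium-free buffer largely removes influx as an explanation, and switching just before recording limits store depletion. Room temperature applies equally to both groups.

Could the sensor be reporting something else? Ratioing handles most differences in expression, and this probe is fairly tolerant of modest matrix pH changes. Incomplete import matters more, because sensor left in the cytosol would also respond to ATP and could conceal a mitochondrial difference. Four targeting repeats and 48 hours help, and we can recognise diffuse or nuclear fluorescence in the sensor's own image without adding a marker.

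What the design does not yet exclude is compression of the signal. The probe has submicromolar affinity, while matrix peaks can reach several micromolar. Both groups could therefore approach its ceiling and look alike despite a true halving. Even below that ceiling, half the ratio change is not half the calcium change. We cannot tell beforehand how high these cells will go, but minimum and maximum ratios let us correct the curvature, and twelve short calibrated recordings should fit an afternoon.

We use 4mtD3cpv alone, recording baseline and one ATP response on all twelve coverslips, and compare calcium rises within each culture. We include only cells with clearly mitochondrial fluorescence, and calibrate each recording afterwards using ionomycin with EGTA, then saturating calcium. Saturation remains a risk, so peaks near maximum count as lower bounds. I am fairly confident this will reveal a large effect, though three cultures cannot settle a borderline halving.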